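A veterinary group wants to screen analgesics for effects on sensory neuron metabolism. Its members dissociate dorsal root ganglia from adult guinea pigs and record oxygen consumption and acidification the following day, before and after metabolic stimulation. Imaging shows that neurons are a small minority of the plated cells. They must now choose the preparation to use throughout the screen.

Question 1. Does the low neuron count make purification necessary?

No. In comparable rat cultures, non-neuronal cells can add very little to either signal, even acidification, probably because neurons are far bigger. Purifying risks discarding large neurons. However, the rat evidence is modest, and guinea pigs need their own validation.

Question 2. How should the group find out?

They should seed on bare plastic and soon wash sister wells repeatedly with medium, piloting conditions that release neurons while the stickier cells stay. After overnight culture, washed and mixed wells receive identical injections in one run. NeuN and DAPI counts must show few neurons and abundant other cells after washing, since empty wells would also read low.

Question 3. How does the result decide the preparation?

For each background-corrected readout, at rest and stimulated, they multiply the washed-to-mixed rate ratio by the mixed-to-washed ratio of non-neuronal counts. This approximates the non-neuronal share, although glia may behave differently alone. A share too small to explain a drug effect supports screening mixed cultures. A larger one calls for enrichment or culture-level conclusions.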